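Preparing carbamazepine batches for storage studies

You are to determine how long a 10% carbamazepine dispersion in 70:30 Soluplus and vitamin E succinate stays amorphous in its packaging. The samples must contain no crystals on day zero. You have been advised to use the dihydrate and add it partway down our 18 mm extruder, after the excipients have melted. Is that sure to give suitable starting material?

Yes. At this loading and scale, in this matrix, slurry-made dihydrate kneaded hard into the melt becomes amorphous in about a minute at 60 °C. Substituting anhydrous form III leaves trace crystals even at 140 °C, and these could later be mistaken for crystals formed in storage. Combining the dihydrate with the excipients beforehand forfeits its advantage, a point that rests on practical experience rather than a side-by-side test. How long the product stays amorphous is what your study will measure.

1. Slurry the drug in water for 48 hours, filter, and dry at 0 °C and 2500 mTorr for 6 hours. This gives the material for which the process is established.
2. Hold it at room temperature and 56% relative humidity, so that it stays hydrated until use.
3. Build the screw with two upstream kneading elements, and put a 90° kneading element immediately after the drug port, adjoining a large-pitch conveying element. Weaker mixing leaves small crystals behind.
4. Melt the Soluplus and vitamin E succinate upstream at 140 °C, so that the carrier is flowing before any drug arrives.
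5. Bring the drug port, later zones and die to 60 °C. Confirm that there is torque to spare, because the cool melt needs around seven times as much as at 140 °C.
6. Dose the dihydrate into the melt from its own feeder, running at 200 rpm and 6 g/min in total. Never move it to the main hopper for convenience, since the order of addition is the heart of the procedure.
7. Keep the loading at 10% on a dry basis, because the hydrate's weight includes water. At 25% with milder mixing, even 140 °C leaves crystals.
8. Examine fresh strand under polarized light, which detects crystals too sparse for diffraction. Record degradation, residual water and dissolution, so that later samples have a baseline.
9. Once the batch is confirmed crystal-free and undegraded, package it and start the storage clock.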